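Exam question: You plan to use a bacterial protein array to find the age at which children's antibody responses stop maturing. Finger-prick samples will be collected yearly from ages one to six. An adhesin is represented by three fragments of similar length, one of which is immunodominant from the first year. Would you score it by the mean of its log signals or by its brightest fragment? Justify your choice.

Model answer: The task is to date the end of a process whose components may finish at different times. A maximum follows whichever is highest. If that component finishes first, the summary levels off with it, however long the others continue.

Here the immunodominant fragment may reach its plateau, or saturate the assay, in infancy, while binding to the other two grows for years. The brightest-fragment score would then place maturity too early. Its usual attraction, that it avoids diluting a localised response, would come at the cost of the very changes being dated.

I would therefore favour the mean, after confirming the pattern. I would correlate fragment pairs across ages in each child, average the coefficients over pairs and children, and compare them with those of unreactive proteins. Poor agreement calls for plots of each fragment, to distinguish a fixed leader above rising neighbours from a single responder beside silent ones. If the fragments run in parallel, either score serves. If the leader is flat while the others climb, I would add all three normalised log signals, including the leader's, and divide by three at every age.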